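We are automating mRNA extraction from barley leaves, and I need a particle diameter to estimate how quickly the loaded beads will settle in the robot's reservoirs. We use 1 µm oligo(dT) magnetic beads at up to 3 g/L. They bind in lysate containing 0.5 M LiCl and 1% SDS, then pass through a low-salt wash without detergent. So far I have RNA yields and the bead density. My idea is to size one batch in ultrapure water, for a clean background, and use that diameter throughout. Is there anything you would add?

You need a size for each process liquid, because water may not give you the single-bead diameter at all. Once they carry RNA, these beads can gather into clumps of some 3–6 µm after just minutes in water, and brisk mixing does not prevent it. High-salt buffer with SDS holds them at around 1.1 µm, the reverse of what charge screening alone predicts. Clumps settle faster, so one diameter could misrepresent several stages.

First, establish your baseline with beads carrying purified barley RNA in clean binding buffer. Avoid carboxyl beads as a cheap substitute, since they can stay dispersed in water and hide the effect.

Second, set up a probe sonicator. Time the temperature rise in water and calculate P/V = ρ·cp·ΔT/Δt, using water's density for ρ and its specific heat capacity for cp. A rise of about 0.7 °C per minute corresponds to 50 kW/m³. Give 0.4 L of suspension one minute at that level before each run. Always redisperse stored beads, as even one night in cold lysis buffer can enlarge them.

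Third, start at 3 g/L, since crowding speeds up clumping. Take a reading straight away, then another every five minutes with the stirrer on, for as long as the robot would hold the beads. Inspect a drop under the microscope too.

Fourth, repeat this in real leaf lysate and in your wash and elution buffers. Watch the dilute liquids closely, because they may act like water. Wherever size drifts, base your settling estimate on the measured distribution, but set magnet times for single beads, which are hardest to collect.

Finally, check binding capacity and RNA integrity after sonication. Capacity should tolerate this dose, while the effect on bound RNA is unknown.

My figures apply to one bead product with purified RNA. Linking by RNA and protection by SDS are only likely explanations, which unloaded beads and SDS-free binding buffer would help you test.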